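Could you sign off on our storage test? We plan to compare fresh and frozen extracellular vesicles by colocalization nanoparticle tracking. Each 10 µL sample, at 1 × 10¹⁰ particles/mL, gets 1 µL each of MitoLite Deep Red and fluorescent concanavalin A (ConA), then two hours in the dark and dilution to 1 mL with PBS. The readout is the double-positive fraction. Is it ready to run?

Your two labels share their whole incubation, which assumes that each works as it would alone. Probes crowded onto one small particle can interfere, even when they bind different things.

Here MitoLite is the vulnerable one. Adding ConA alongside it can remove nearly all its signal, perhaps by obstruction or quenching. Fresh and frozen samples could both read close to zero, hiding any storage damage.

So change the order before you start. Give MitoLite time alone, in the dark at room temperature. An hour is a reasonable guess, as the best interval isn't known. Then add ConA without washing and continue to about two hours in total.

Try this on one fresh preparation, split into unstained, single-stained, simultaneous and sequential aliquots. In each channel, divide fluorescent counts by scatter counts and compare with the single stain. If sequential staining still loses more than your replicates vary, lengthen the first incubation or use less ConA.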